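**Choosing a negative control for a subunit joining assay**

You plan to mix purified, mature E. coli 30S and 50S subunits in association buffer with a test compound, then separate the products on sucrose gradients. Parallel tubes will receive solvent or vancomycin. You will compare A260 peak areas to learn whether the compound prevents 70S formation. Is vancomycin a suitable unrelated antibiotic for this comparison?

**Assessment.** It is suitable. The concern with vancomycin on gradients arises when growing cells receive it. E. coli treated in LB at 15°C for about one untreated doubling develops an unidentified particle near 40S that can be taken for a 50S precursor, although evidence is limited to that condition.

Here the drug meets only purified, finished subunits. Whether that particle comes from lysis, envelope stress or some other cellular response, your tubes contain no cells to produce it.

**Procedure.** Use the same subunit preparation, magnesium concentration, solvent concentration and incubation in every tube. Load equal amounts and spin the gradients together, including separate subunits as position markers. Subtract the baseline, then divide the 70S area by the combined 30S, 50S and 70S areas. Confirm that the solvent tube forms 70S efficiently and that the vancomycin tube resembles it. A reproducible loss of 70S with your compound, accompanied by more free subunits, indicates impaired association.

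**Decision.** Retain vancomycin as the negative control and read the peak areas as planned.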